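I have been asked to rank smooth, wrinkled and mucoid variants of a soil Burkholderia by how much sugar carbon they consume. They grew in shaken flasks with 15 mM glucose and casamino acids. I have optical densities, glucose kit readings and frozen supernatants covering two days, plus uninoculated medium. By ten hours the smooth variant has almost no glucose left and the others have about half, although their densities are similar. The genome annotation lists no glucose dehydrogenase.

Similar biomass from such different glucose losses bothers me. These bacteria can oxidize glucose to gluconate, which leaves all six carbons in the broth, invisible to my kit. The annotation cannot reassure me, because Burkholderia with no assigned enzyme can hold roughly a third to nine tenths of the supplied glucose as gluconate and use it later. The share varies between colony variants, so my ranking could be backwards. That range rests on one species in one medium, so I need my own measurements.

I will thaw the medium and the whole series, especially samples around glucose depletion, assay gluconate enzymatically, and check for 2-ketogluconate. For each sample, I will calculate S = glucose + gluconate + any 2-ketogluconate, in mM. Net sugar carbon consumed is then 6 × [S(0) − S(t)] mmol/L.

I will plot each compound and S against growth, rank only differences exceeding replicate variation, and check that biomass is plausible with the amino acids counted. Until then, my spreadsheet column will say "glucose disappearance".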